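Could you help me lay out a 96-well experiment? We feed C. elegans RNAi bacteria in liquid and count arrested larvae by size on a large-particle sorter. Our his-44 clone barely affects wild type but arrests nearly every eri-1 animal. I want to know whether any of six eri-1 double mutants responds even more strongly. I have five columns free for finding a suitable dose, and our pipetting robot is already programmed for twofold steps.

Reprogram the robot to dispense 100%, 85%, 75%, 67% and 50% RNAi culture, made up with density-matched empty-vector bacteria. A clone that spares wild type may only just push eri-1 past the knockdown needed for arrest. Replacing a third of it could remove almost the whole phenotype, so twofold steps risk giving you four columns of healthy worms.

Run eri-1 and one double first. Pick the strongest mixture that arrests roughly 5–20% of eri-1, since you only need room for an increase. If arrest collapses between neighboring columns, try the weaker mixture on the doubles or test between them. Go below 50% only if arrest stays high there. The evidence for this narrow window is thin and comes from plates, so let your wells decide.

Then run each double beside both parents from one master mix, with vector-only wells for every strain, at 20°C. Adjust the dose if all strains sit at either extreme, and confirm hits with a second weak clone.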